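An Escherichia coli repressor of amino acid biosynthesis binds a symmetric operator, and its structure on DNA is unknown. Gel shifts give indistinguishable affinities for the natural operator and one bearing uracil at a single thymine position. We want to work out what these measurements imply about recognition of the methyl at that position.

Begin with binding free energy, which is RT ln Kd for a standard state of 1 M. Subtraction gives the cost of deleting the methyl, RT ln[Kd(U)/Kd(T)], where RT is 0.59 kcal/mol at 25 °C.

Now imagine the deletion in two stages. The methyl disappears with the geometry fixed, and then the complex relaxes. Relaxation can only lower its free energy, so it may hide the first stage's cost. Titration measures just the sum.

Two requirements follow. We need a second route to the methyl's value, so we install C:G and 5-methyl-C:G in the same half-site and calculate RT ln[Kd(C)/Kd(5-methyl-C)] from replicates. This fails if both lose specific binding.

We also need evidence about geometry, so we compare DNase I cleavage of the T, U and methyl-C operators. Free DNA establishes each baseline, and further differences at protein saturation reveal altered complexes.

Rescue beyond error with native cleavage then supports recognition, whatever uracil showed. Compensation itself remains a thinly supported inference, and rescue can reflect DNA shape, particularly at an operator's center.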